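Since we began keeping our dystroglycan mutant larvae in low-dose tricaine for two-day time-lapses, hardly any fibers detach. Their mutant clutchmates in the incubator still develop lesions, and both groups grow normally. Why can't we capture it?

The tricaine is most likely protecting them. Without dystroglycan, fiber attachments are weak, but it takes contraction to pull them apart. Tricaine suppresses the nerve activity that drives swimming, so even a low dose can prevent lesions while growth continues.

To confirm this, split mutants in the incubator between plain medium and your tricaine dose, then wash half the treated fish out after a day. Lesions appearing after washout would clinch it. If treated fish tear normally in the incubator, look instead at agarose restraint or a cool microscope stage.

To capture detachment, I'd try these in order:

1. Let them swim between images. Keep larvae in individual wells, anesthetize briefly every four to six hours, and revisit the same somites, using the vent as a landmark. This shows which fibers fail and what happens afterwards.
2. Trigger contractions on the microscope if you need the moment of failure. Embed the head, leave the tail free, wash out the tricaine and use touch or brief electrical pulses, imaging one plane quickly. Start at the age when clutchmates are acquiring lesions, with wild-type siblings to check that the stimulus is harmless.
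3. If you mainly want the aftermath, let them swim in 0.6 to 1% methylcellulose for an hour or so, then mount those with fresh lesions.

Switching to another paralytic, such as bungarotoxin, would cause the same problem.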